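## The aspartate mutant can leave you short of protein

When you need an inactive control for ATPase assays on a purified P4-ATPase flippase and its Cdc50 partner, the usual choice is to change the phosphorylated aspartate to asparagine and grow the normal culture volume. That assumes the mutant will yield as much protein as wild type, and it may yield far less.

In Drs2p–Cdc50p overexpressed in Saccharomyces cerevisiae, the aspartate mutant D560N gives very low expression, and therefore very low purified yield, of both subunits. An equal volume of eluate contains far less complex than wild type, making it a poorly matched control. By contrast, E342Q, in the DGET dephosphorylation motif, purifies at wild-type levels together with Cdc50p.

The cause of D560N's low expression is unknown. Inactivity alone does not explain it, since E342Q is also inactive.

## Using the glutamate mutant

For Drs2p overexpressed in yeast, use E342Q co-expressed with Cdc50p from one plasmid, and grow and purify it as you do wild type. Expect full yield and no detectable ATPase activity dependent on the activating lipid, phosphatidylinositol-4-phosphate (PI4P). A PI4P-independent background remains, probably from a contaminating ATPase, so judge this mutant's inactivity by assaying with and without PI4P, keeping phosphatidylserine present.

## Checking another flippase or host

Don't assume that either mutant's yield carries over to other flippases, other hosts or native expression levels. Make both mutants before scaling up. Grow small cultures of wild type and two or three sequence-verified clones of each mutant together, then blot equal amounts of membrane protein for both subunits.

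If only the aspartate mutant is low, in every clone, take the glutamate mutant forward and confirm its yield and inactivity after purification. If clones disagree, suspect the clone or culture. If both mutants are similarly low, switching will not help.

## When the aspartate mutant is still right

An aspartate mutant that purifies with wild-type amounts of both subunits is a sound ATPase control at the usual culture volume. It is also the right choice, at a matched protein amount, when the control must be unable to form a phosphoenzyme, because the glutamate mutant keeps the phosphorylation site.

## Which control to scale up

For ATPase assays on Drs2p–Cdc50p purified from yeast, choose E342Q. For another system, compare both mutants with wild type at small scale, and scale up one that preserves both subunits and is inactive after a pilot purification.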